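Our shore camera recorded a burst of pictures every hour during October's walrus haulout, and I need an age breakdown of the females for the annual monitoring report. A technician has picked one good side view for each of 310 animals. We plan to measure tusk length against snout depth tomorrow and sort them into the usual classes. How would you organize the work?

A quick tally of those pictures would probably make the herd too young, because even convincing side views can hide a tilt that shortens the tusk.

Spend tomorrow with the full bursts. For each animal, compare all available frames and measure the one showing the tusk most nearly perpendicular to the line of sight, even if the technician's choice looks excellent.

Where only one view exists, report 0–2, 3–5 or 6+ years, which are much less sensitive to frame choice than the fine classes, and state that some downward bias probably remains.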